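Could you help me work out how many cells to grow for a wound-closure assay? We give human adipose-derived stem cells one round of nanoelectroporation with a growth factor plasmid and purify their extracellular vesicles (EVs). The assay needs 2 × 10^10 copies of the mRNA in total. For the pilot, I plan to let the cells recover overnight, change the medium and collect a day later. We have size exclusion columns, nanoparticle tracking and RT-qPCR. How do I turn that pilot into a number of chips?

Establish the collection window first, because it sets your yield per chip. Your morning medium change could discard the best-loaded EVs. EV mRNA can peak alongside cellular mRNA at about 8 hours, before particle release peaks at about 12, and then fall rapidly. The next day, cells may still express strongly while releasing EVs with little cargo. Scaling from that harvest would waste chips and give you a dilute product.

1. Set up replicate chips with plasmid, along with untreated cells and cells porated with buffer alone. Poration itself raises particle release, so extra particles do not demonstrate loading.
2. Starting at poration, collect and replace the medium every 4 hours until 32 hours. Keep every fraction separate, including the first.
3. Isolate small EVs by size exclusion and measure the total particles, N, in each fraction.
4. Treat the RNA with DNase and measure total transcript copies, M, against a synthetic mRNA standard curve. Check any early peak with reactions lacking reverse transcriptase before blaming leftover plasmid.
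5. Calculate loading, M/N, for each interval. For each possible stopping time, calculate cumulative yield, ΣM, and pooled loading, ΣM/ΣN.
6. Stop when further intervals add many particles but few copies. Plan provisionally on 0–16 hours, and test stopping at 8–12 hours if your assay limits the particle dose.
7. Confirm that the chosen pool contains full-length mRNA and produces protein in recipient cells.
8. Divide 2 × 10^10 by the purified ΣM per chip for that window. Round up, allow for variation between replicates, and multiply by cells per chip to get the number to grow.

The timings above rest on limited evidence from one cell type and device. Your cargo and pulse settings may shift them, so base the final count on your own fractions.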